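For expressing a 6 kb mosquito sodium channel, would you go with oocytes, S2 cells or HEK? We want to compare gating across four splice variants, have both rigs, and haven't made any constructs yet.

I'd go with oocytes. Insect sodium channels express much more reliably there than in HEK or S2 cells, and most published mosquito gating data come from oocytes, so you'll have something to compare against.

Build one variant in an oocyte vector such as pGH19, then swap in the alternative exons so the rest stays identical. These cDNAs rearrange readily, so use Stbl2 or NEB Stable at 30°C, pick small colonies and sequence every prep in full. If independent clones keep rearranging, consider resynthesis with synonymous codons as different from the native ones as practical, since routine codon optimization can leave a sodium channel unstable. That may not work for a mosquito gene, so check that one variant survives regrowth before making the rest. Order TipE too, either from Drosophila or your mosquito, because it greatly boosts expression.

Start with 1 to 5 ng of capped channel cRNA and roughly equimolar TipE, and record in ND96 after one to four days at 18°C. Use 3 M KCl electrodes of about 0.5 to 1 megohm and titrate peak currents to 1 to 2 µA, since clamp errors in larger currents can masquerade as gating differences. Run all four variants side by side in at least three batches, aiming for ten or more cells each.

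Two-electrode clamp handles voltage dependence and recovery from inactivation well, but blurs submillisecond kinetics. If those matter, try macropatches or cut-open recording first. HEK offers a faster clamp if you can get expression, while S2 is worth the optimization mainly if an insect cell background is central to your question.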